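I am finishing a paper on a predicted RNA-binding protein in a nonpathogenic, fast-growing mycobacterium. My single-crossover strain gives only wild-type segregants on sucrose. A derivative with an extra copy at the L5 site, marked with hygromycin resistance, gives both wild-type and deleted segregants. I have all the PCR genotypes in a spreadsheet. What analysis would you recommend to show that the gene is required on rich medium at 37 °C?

Segregant counts reflect recombination, competition and survival of counterselection as well as the ability to grow. An extra copy can therefore change them even when the null is fully viable. You can run Fisher's exact test, but no P value will separate those explanations. I would add one experiment.

Take a segregant whose only intact copy is the one at L5, and try to displace that copy with an empty, kanamycin-marked L5 vector. In parallel, use an equal quantity of the same vector with your gene inserted. Select on rich medium at 37 °C with kanamycin, omit hygromycin, and incubate generously. Look for hygromycin-sensitive transformants, because those resistant to both drugs have probably kept the gene. Establish its complete absence from candidate nulls by PCR and Southern blot, then calculate verified exchanges per microgram.

Roughly equal efficiencies mean the gene is dispensable, and you gain a null to characterize for the paper. Exchange confined to the gene-bearing vector supports your claim. Sequence any exceptionally rare nulls for suppressors, and turn to regulated depletion if neither plasmid exchanges.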